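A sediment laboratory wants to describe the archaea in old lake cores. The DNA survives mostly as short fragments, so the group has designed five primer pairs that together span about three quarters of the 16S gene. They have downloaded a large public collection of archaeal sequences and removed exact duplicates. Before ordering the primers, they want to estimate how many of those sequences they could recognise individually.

Start from what the sequencer sees. For entry i and region r, let s(i,r) be the bases read, excluding primers, or "absent" if amplification fails. Even without errors, the entry supplies only its signature, S(i) = (s(i,1), …, s(i,5)).

Entries with equal signatures predict identical reads, so only their summed abundance can be estimated. An entry is therefore identifiable only if its signature is unshared, giving

p = (entries that amplify and have an unshared signature) / (all entries).

Coverage does not determine p. One neighbour differing only at unread positions removes an entry from the numerator, and unclustered collections contain many neighbours. Adding regions splits groups, but shrinking a group from fifty to two creates no uniqueness for those two.

To evaluate p, fix a rule for ambiguous bases, run in silico PCR on the entire collection with about two mismatches per primer, and group the signatures. Repeat as each region is added.

For scale, expect about 40% with six regions against unclustered Greengenes, and about 20% with V4. That guide rests on one panel and database, so these archaeal primers need their own count.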